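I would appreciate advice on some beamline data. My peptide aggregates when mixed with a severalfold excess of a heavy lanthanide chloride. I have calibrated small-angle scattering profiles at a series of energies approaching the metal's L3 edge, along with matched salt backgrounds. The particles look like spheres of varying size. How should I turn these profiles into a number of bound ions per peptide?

Resonant scattering reports on the lanthanide concentrated in a particle whether or not the peptide holds it. Your backgrounds account for the surrounding solution, but any extra salt within the aggregates stays in the signal. Treating the particle as a uniform complex can therefore put the ratio an order of magnitude too high.

I would describe each sphere as a mixture of peptide·Lnₓ, free LnCl₃ and water. Let the two solutes have independent mass densities and volume fractions φ₁ and φ₂, which set their number densities n₁ and n₂. The metal density becomes m = xn₁ + n₂. The contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w, using each formula's electron count Z and water's electron density ρ_w.

Decompose your profiles into nonresonant, cross and resonant parts, then match them simultaneously to Δρ²P, ΔρmP and m²P, with one shared lognormal sphere term P. Your answer is x, the metal in the peptide phase alone.

Because both solutes occupy the same spheres, their shares can trade off. Plot chi-squared against x under sensible bounds, and if the curve is flat, rely on metal and peptide assays of a washed pellet.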